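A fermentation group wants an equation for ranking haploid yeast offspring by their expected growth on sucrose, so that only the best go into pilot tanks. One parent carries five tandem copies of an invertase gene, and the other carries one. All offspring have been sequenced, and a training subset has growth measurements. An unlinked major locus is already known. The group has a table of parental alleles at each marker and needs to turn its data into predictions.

The right predictor follows from what each offspring inherits. Let n be its copy count and g its major-locus allele, coded 0 or 1. With a linear dosage response,

expected growth = a + bn + cg + dng.

Each copy is thus worth b + dg. A marker model effectively replaces n with the mean for the offspring's haplotype. That is harmless if arrays pass on intact, but they can change length while the flanking markers stay the same.

If the haplotype means are m₁ and m₀, the marker contrast is (b + dg)(m₁ − m₀). Relative to the parental contrast, it retains f = (m₁ − m₀)/4. Since required sample size varies inversely with the squared effect, detection takes roughly 1/f² times as many offspring. The model may therefore discard a useful locus. Even if it keeps the marker, it gives a collapsed array the same score as an intact one. The ranking needs n itself.

1. Measure n in every training strain and candidate as mean deduplicated repeat depth divided by single-copy flanking depth, preferably from the cultures tested.

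2. Plot n by haplotype and compute f. Depth is a culture average, so inspect sister clones and parental reads spanning the array for further variation. The frequency of instability across arrays is not established, and markers suffice if counts match the parents.

3. Cross-tabulate n and g, and phenotype all available combinations. Predictions for sparse combinations will be weak.

4. Fit the equation separately for each growth assay, giving confidence intervals for b and b + d. Treat n as categorical to check whether the benefit levels off.

5. Refit within the five-copy parent's haplotype to check that dosage predicts growth independently of linked variants.

6. Verify the effect in otherwise identical clones of the responsive background, including one with a single copy, and monitor their counts.

Rank candidates by their fitted values, dropping dosage only if a meaningful effect is excluded. Recount the chosen strains before they enter the tanks.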